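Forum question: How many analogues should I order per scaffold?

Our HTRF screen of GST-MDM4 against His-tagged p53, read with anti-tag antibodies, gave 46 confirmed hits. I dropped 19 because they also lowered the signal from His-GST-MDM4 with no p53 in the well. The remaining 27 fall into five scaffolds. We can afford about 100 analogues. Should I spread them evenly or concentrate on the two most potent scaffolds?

Best answer: Your counter-screen contains MDM4 itself, so those 19 may include real binders. GST dimerises, and a ligand could plausibly alter signal passing between MDM4 molecules, although that mechanism is unproven.

Reinstate them before ordering. Run dose responses against His-GST alone, matching your counter-screen's protein concentration, antibodies and buffer. Reject compounds that inhibit it near their primary potency. Where it stays flat, test binding to GST-free MDM4 by thermophoresis or SPR, since aggregation could give the same pattern. Then regroup your scaffolds and divide the budget.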